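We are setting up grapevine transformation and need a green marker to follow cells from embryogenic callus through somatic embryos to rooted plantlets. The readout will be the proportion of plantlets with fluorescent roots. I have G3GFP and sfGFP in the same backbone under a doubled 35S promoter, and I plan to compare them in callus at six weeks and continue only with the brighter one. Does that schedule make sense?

Postpone the choice until the tissue has differentiated. In YZ1 cotton, with pK7WG2.0 and the doubled 35S promoter, both proteins are strong in callus, yet G3GFP is pale in four-month embryos while sfGFP and Clover remain bright. That ranking is established for cotton only, and practical experience suggests G3GFP works in other crops. Your own embryos should settle it for grapevine.

Raise about ten independent fluorescent lines per construct, plus empty-vector controls. Photograph every line as callus and again as embryos of matching stage, using fixed settings without saturation. Subtract the control background, then divide each G3GFP line's signal by the sfGFP average at that stage. You need many lines because fading could reflect either the protein or silencing in individual transformants.

If the ratio drops in nearly every line, use sfGFP. If just a few lines fade, retain the bright ones. If both constructs fade across the board, examine expression and imaging before choosing. If both stay bright, take either forward and confirm it in roots before you start scoring plantlets.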